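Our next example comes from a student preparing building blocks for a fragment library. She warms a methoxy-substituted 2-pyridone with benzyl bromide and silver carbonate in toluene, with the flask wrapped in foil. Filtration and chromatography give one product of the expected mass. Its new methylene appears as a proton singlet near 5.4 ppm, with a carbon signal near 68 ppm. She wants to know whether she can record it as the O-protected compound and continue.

Data like these arise when a pyridone, which can react at either oxygen or nitrogen, displaces a halide through its oxygen. Silver salts in non-polar solvents encourage that pathway, and the attached oxygen moves the new methylene carbon well downfield.

When would we distrust that familiar rule? It can reverse when a methoxy pyridone meets chloromethyl ethyl ether. Silver carbonate may then give only the N-protected compound, which can fail in a later lithiation and ketone addition, so we would start with diisopropylethylamine in DMF. The explanation is unproven, but chloromethyl ethers react with oxocarbenium character and form labile acetals.

Now look at her electrophile. She used benzyl bromide, an ordinary alkyl halide that forms neither an oxocarbenium ion nor an acetal. The usual rule applies. Her spectrum agrees, since 68 ppm suits an O-benzyl methylene, whereas an N-benzyl carbon would sit around 50 ppm.

She therefore has no reason to change her base or solvent. She should record the O-benzyl ether and go on to her next step.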